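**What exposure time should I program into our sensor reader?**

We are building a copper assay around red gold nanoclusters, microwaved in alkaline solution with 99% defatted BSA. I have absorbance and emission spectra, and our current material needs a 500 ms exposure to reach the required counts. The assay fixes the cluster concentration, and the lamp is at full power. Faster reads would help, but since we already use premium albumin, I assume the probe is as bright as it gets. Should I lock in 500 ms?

Hold off, because you may be able to reach roughly 400 ms. Your exposure depends on quantum yield, and your albumin leaves some room for improvement. Its high purity is the most valuable feature, so keep that. However, the fatty acids removed during manufacture help the clusters emit, and supplying six palmitic acids per protein should increase the yield by around a quarter.

Multiply your BSA mass by 6 × 256/66,400 to find the dose. A 200 mg preparation takes 4.6 mg, or about 310 µL of a 15 mg/mL solution in ethanol. It can go in straight after synthesis.

The benefit is not established across suppliers, so divide a new preparation into portions with 0, 1, 2 and 6 equivalents and identical ethanol content. Read them on the same day at your assay concentration. Then calculate the new exposure as 500 ms × untreated signal/treated signal, using background-subtracted counts.

Repeat the copper calibration with the supplemented probe, since its response could change. Also allow for aging, because refrigerated, undialyzed clusters can lose half their signal in a month or less.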